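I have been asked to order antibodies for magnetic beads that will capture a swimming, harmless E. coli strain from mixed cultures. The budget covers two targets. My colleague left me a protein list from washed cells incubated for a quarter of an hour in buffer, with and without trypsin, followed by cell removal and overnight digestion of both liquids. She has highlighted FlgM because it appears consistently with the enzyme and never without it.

My beads need something attached to the cell, and FlgM is a soluble exported regulator. Its empty control does not make it a surface protein. Trypsin can change how much exported protein is released or recovered, so secretion need not cancel out, even with both liquids digested overnight. I will first sort the hits into anchored, secreted and cytoplasmic proteins, mark FlgM as showing protease-dependent recovery, and choose both targets from the anchored group. Since I am extrapolating from limited Salmonella evidence, I will test binding to intact cells before making the beads.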